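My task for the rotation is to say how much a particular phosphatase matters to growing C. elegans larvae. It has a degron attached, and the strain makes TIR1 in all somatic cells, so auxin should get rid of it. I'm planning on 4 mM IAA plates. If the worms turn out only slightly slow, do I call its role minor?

The natural move is to count more worms, but that only sharpens one auxin's answer. In larvae with somatic TIR1, depleting the regulator NHR-23 kills some on the auxin K-NAA and none on IAA, while depleting NHR-25 at 4 mM arrests most on IAA and none on K-NAA. My phosphatase might or might not be similarly sensitive.

Before writing "minor," I'll split synchronized larvae among 4 mM IAA, matched ethanol solvent, 4 mM K-NAA and plain plates, treat the TIR1-only parent identically, and score at least 100 per condition for four days.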